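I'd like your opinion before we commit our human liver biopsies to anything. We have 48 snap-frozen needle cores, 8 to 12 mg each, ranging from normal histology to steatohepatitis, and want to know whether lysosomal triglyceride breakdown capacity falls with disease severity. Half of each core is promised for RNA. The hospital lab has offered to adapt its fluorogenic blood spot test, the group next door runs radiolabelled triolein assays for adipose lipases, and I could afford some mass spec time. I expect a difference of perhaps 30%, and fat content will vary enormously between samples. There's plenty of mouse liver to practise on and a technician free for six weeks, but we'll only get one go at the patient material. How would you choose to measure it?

I'd adapt the hospital's fluorogenic assay, using 4-methylumbelliferyl palmitate with and without Lalistat 2, and validate it against triolein in mouse liver first. It needs very little tissue and is usually the easiest to make precise. Its limitation is that it measures lysosomal acid lipase on an artificial substrate. Triolein is more relevant, but endogenous fat dilutes the label and could create exactly the decline you're looking for.

1. Practise on 4 to 6 mg mouse pieces, homogenised in about 200 µl of cold buffer with 0.1% Triton X-100 and no serine protease inhibitors. Expect roughly 0.5 mg protein, enough for several single-use aliquots.

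2. Start with the hospital's cardiolipin-containing mixture near pH 4, using 0.5 to 2 µg protein for 30 minutes at 37 °C. Establish linearity and titrate Lalistat to a plateau. The inhibited portion is your activity.

3. Test fat interference by mixing lean and fatty homogenates, which should give additive activities. Spike in 4-methylumbelliferone to check quenching. If either test fails, dilute further.

4. Compare both assays across lean and fatty livers, aiming for between-day variation below 10%. Run the triolein at pH 4.5, with and without Lalistat, and emulsify it with phosphatidylcholine and phosphatidylinositol (3:1 molar). The enzyme needs negatively charged phospholipid for full activity, so phosphatidylcholine alone favours other acid lipases. Confirm the conditions on spare human liver if possible.

5. Split the cores while frozen and keep the enzyme halves out of RNA preservative. Assay blinded, in triplicate, with severity groups balanced across plates and a pooled control on each.

6. Normalise to protein, with DNA as a check, since fat distorts wet weight. Measure triglyceride too, and include macrophage markers in the RNA work, because these enzyme-rich cells could mask a hepatocyte decline.

Use leftover homogenate for triolein confirmation if that assay passes the mixing test. I'd skip lipidomics for this question, since lipid abundance doesn't give you breakdown capacity.

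With three groups of 16 and between-patient variation of 30%, you have roughly 80% power for a 30% difference between two groups, so specify a single trend test across severity beforehand.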